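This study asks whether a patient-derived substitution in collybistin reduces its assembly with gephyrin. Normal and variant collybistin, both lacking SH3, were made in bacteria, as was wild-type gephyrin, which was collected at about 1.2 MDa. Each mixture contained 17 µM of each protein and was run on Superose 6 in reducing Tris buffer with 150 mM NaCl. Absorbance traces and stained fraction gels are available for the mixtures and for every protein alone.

The analysis will be a direct comparison of co-elution between normal and variant collybistin. Such a comparison becomes uninformative when gephyrin is supplied as isolated trimers without brain lipid, because even normal SH3-lacking collybistin then elutes separately. The gephyrin here is the 1.2 MDa higher-oligomer pool, which assembles in plain buffer. The existing runs therefore suit the question and will be analyzed as they stand.

We will correct each trace for baseline, measure the void peak height, and subtract the signal that the single proteins contribute there. On each gel, we will divide collybistin's band intensity in the void by its summed intensity across the void, free gephyrin and free collybistin fractions. Gephyrin will be scored the same way. Comparisons will be paired within a gephyrin preparation, with normal collybistin serving as the positive control.

A reproducibly smaller void share for the variant will be reported as reduced formation of a column-stable complex. We will not infer complete loss of binding, or derive mass or stoichiometry from void elution.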